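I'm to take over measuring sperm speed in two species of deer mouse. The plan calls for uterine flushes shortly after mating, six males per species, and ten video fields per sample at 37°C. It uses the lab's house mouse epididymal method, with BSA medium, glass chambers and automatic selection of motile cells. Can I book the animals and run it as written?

I notice that the method is being moved to cells with a different exterior while its defence against adhesion is taken for granted. Blocking a wall works for a particular pairing of cell and surface. If the pairing changes, cells may be held in place, and a program that looks for movement can still accept them.

I'm changing both the species and the collection route. Any tethering would pull straight-line speed down, and the stickier species would look like the weaker swimmer. I don't know that deer mouse sperm stick. But in laboratory mice the route alone is enough: about three quarters of fresh ejaculated sperm attach to glass by their heads in BSA, although epididymal sperm seldom do. Accessory gland fluid is the probable reason.

So albumin is no guarantee, and I need a pilot that validates the surface on fresh ejaculates from each species. I'll split each between bare chambers and ones lined on both faces with dried, rehydrated 0.5–1% agarose. On the videos I'll count stationary heads with active tails, including those held only briefly. I'll proceed on a surface that keeps attachment to roughly 10% or less in both species without dampening the beat. Then I'll fix the interval from mating to filming, analyse unattached tracks and list the attached fraction by male.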